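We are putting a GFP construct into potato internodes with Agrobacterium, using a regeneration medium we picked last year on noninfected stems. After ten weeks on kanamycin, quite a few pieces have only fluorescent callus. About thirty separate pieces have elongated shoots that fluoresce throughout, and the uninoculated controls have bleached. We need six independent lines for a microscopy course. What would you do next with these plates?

I would harvest the shoots and carry on with your protocol. Fluorescent callus points to a medium problem when it persists and transgenic shoots fail to appear. That calls for trying other auxins at closely spaced concentrations on inoculated tissue, with each candidate kept through shoot formation under selection. Your medium has already produced fluorescent shoots on about thirty explants, and it is normal for other pieces to stop at callus.

1. Cut one vigorous fluorescent shoot from each responding internode and give it a line number.
2. Root the shoots on your usual rooting medium, with kanamycin and the antibiotic you use against Agrobacterium. Take them all forward, since some will be lost.
3. Keep the source plates as a reserve, transferring the explants to fresh medium every two weeks.
4. Check new leaves for the transgene by PCR, require a negative vir PCR, and confirm independent insertions by Southern blot.
5. Multiply six confirmed lines with clear fluorescence and normal growth from nodal cuttings, and retain a couple of spares.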